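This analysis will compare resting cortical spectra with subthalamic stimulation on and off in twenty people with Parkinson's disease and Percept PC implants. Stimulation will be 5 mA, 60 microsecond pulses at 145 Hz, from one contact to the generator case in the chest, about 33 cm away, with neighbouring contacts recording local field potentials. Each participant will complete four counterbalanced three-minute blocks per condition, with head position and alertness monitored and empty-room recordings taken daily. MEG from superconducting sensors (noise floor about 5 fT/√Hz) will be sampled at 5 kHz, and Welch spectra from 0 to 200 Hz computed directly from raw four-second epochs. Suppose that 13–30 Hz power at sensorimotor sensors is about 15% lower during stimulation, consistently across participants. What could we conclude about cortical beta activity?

Stimulation is monopolar, so current travels around a large loop from chest to brain, with little of the field cancellation that adjacent bipolar contacts provide. A wire carrying 5 mA produces roughly 20 nT at 5 cm. Even if the return current cancels most of that, each pulse is orders of magnitude larger than cortical signals of under a picotesla, and it rises within microseconds. This is likely to exceed the tracking speed of the sensors' feedback electronics, causing flux jumps, clipping and ringing. Such errors spread across the spectrum, including beta, and neither 5 kHz sampling nor a 145 Hz notch removes them.

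Jumps usually add power, while saturation can suppress real signal, so even a decrease is ambiguous. The artefact accompanies every stimulation block, so counterbalancing, consistency across participants and empty-room recordings cannot exclude it.

The 15% fall will therefore not be read as cortical beta suppression. We will inspect raw traces, test recovery of a known 20 Hz phantom signal under identical stimulation, and repeat the comparison with bipolar stimulation.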